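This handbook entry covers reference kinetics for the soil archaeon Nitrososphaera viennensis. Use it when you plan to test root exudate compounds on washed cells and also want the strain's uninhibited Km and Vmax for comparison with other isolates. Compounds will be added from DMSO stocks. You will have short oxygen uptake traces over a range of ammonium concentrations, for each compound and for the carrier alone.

Carrier curves arise because compounds need a matched control, so they describe cells exposed to solvent. In washed Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO lowers apparent Km and Vmax by about a third. Results differ among labs, and the effect is not established for archaea, so check this strain.

1. Write down the bias you can accept in each parameter, because the decision depends on it.
2. Split independent cultures between your working DMSO dose and none, at equal pH and temperature, so that only the solvent differs.
3. Take both ammonium series to saturation, because low-substrate rates can conceal a shift.
4. Fit every curve and obtain separate confidence intervals for the changes in Km and Vmax. A clean fit or steady ratio can survive a fall in both.
5. Add replicates if the intervals are inconclusive, since nonsignificance does not establish agreement.
6. Assess exudate compounds against the carrier, so that solvent effects aren't attributed to them.
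7. Record solvent-free values as the reference kinetics unless both intervals lie inside your limits.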